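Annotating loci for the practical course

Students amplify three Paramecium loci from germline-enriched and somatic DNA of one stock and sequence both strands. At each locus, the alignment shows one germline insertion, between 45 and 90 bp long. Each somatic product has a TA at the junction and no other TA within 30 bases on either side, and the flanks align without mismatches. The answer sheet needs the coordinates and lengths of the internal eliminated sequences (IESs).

One alignment gap can conceal two IESs when the retained spacer between them is too short to anchor the alignment. Such a pair leaves two closely spaced TAs in somatic DNA. These junctions each have a lone TA, so the ordinary single-deletion annotation applies.

1. Realign each insertion with its flanks and list all equivalent gap placements, because repeated bases can shift the displayed gap away from the true boundaries.
2. Choose the placement bounded by a TA at each end, since precise excision occurs at those repeats.
3. Delete the segment on the computer, leaving one TA, and compare the result with the somatic product. An exact match confirms the boundaries.
4. If anything disagrees, inspect the traces from both strands, because one miscalled base can spoil the match.
5. Enter one IES for each passing locus. Give the position of the retained TA and count one TA in the length, so that the length equals the size difference between the two products.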